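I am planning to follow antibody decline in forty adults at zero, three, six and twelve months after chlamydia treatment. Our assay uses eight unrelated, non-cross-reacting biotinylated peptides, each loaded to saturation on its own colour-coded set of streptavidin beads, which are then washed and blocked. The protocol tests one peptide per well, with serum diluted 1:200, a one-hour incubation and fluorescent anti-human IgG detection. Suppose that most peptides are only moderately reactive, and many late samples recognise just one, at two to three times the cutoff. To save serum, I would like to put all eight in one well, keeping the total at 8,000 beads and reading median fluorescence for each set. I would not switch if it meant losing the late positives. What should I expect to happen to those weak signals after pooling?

Pooling changes two things for each peptide: it gains seven neighbours, and its bead number falls from 8,000 to 8,000 ÷ 8 = 1,000, assuming equal shares.

Fewer beads might seem to mean less signal, but the median describes the brightness of a typical bead. Each bead still carries the same peptide load and meets serum at 1:200 for an hour. A thousand beads also leaves ample room for handling losses, since a stable median needs only about fifty to a hundred events.

The neighbours could take antibody away if they shared epitopes, but these peptides do not cross-react. Peptide exchange could blur the sets, but biotin dissociates very slowly, and the beads are saturated and washed. A strong neighbour could conceivably exhaust the detection reagent, yet total bead number is unchanged, reactivity is mostly moderate, and many of the late samples recognise only one peptide.

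That leaves the amount of antibody available per bead. In a serum recognising one peptide, the same antibody supply now serves one eighth as many target beads. If 8,000 beads captured only a small fraction of it, reducing their number will change little. If they appreciably depleted it, each of the remaining beads will capture more. A weak signal does not exclude depletion, because it can come from scarce, tightly binding antibody. Both cases favour keeping the positives.

Nonspecific background need not rise in step, so negative controls could look identical between formats while weak positives brighten. Changing format partway through a participant's series could therefore understate the decline.

Pooling is the recommended plan, with the weak signals expected to hold steady or rise. Confidence that they will not systematically fall is high, although the size of any gain cannot be predicted from these facts. Run all four visits from each participant in the pooled format, and establish the cutoffs with negative sera in that same format.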